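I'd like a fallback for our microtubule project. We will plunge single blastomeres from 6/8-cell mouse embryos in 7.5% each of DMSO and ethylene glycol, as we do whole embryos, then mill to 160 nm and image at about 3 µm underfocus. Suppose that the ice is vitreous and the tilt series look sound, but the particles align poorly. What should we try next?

I'd revisit the step that you would be most tempted to cross off. A treatment transferred from a large sample to a small one can do its job perfectly while being far stronger than needed, and its side effects then surface downstream, where something else gets blamed.

Vitreous ice shows only that you have enough cryoprotectant. The excess weakens protein contrast, so it would probably be contributing to the poor alignment, although it might not explain all of it. Collecting more would just buy more faint particles.

Work down to the vitrification threshold, ideally before you start. Your cells freeze reliably in 2.33% of each agent. Give them 3 minutes in KSOM at 1.75% each, then 3 minutes at 2.33%, and plunge them well spaced. Confirm the limit on your own freezer, but don't simply stop at the first bath, since 1.75% leaves vitrification incomplete.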